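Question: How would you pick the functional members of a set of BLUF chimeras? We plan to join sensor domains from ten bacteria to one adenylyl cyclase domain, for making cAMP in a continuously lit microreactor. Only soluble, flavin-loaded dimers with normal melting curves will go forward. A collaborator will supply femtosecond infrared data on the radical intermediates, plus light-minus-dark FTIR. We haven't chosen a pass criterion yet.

Best answer: Misfolding is the usual fear with chimeras, but your entry requirements already deal with it reasonably well.

I'd focus on the mismatch between the data coming to you and the job. You'll be told what one excitation achieves and how far two conditions differ, whereas a reactor depends on the total amount of working catalyst. Any process that turns on rarely but turns off slowly can look negligible per attempt and still reach a high steady level. Anything that is on in both conditions contributes nothing to their difference.

A chimera with a poor photochemical yield could therefore look blocked to your collaborator and yet charge up in the reactor. One whose junction favours the active conformation in darkness could give almost flat FTIR. A spectroscopic criterion would lean toward false rejections.

There is a precedent, albeit a slender one. A modified BLUF cyclase can show the anionic radical with no later intermediates, have weak FTIR bands, and nevertheless match wild-type kcat/KM fairly closely. Low yield and dark activation are plausible explanations only, and your chimeras need their own test.

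Make the criterion a measured rate at the reactor's light intensity, and test every chimera that goes forward. Follow pyrophosphate release through coupled NADH oxidation at 340 nm, over enough ATP concentrations to fit kcat and KM. Verify the rates with quenched reactions, adding the coupling reagents after illumination. Record absolute dark rates too, because a high baseline shrinks fold activation even in a productive enzyme. For a quick preview, look for a partial flavin red shift under sustained light, but let product formation decide who passes.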